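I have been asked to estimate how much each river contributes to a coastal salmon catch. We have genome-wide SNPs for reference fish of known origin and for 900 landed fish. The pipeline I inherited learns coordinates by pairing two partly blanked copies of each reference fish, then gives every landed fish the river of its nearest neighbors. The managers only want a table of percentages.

Those percentages depend on unseen fish landing in the right place, so I need to start with the training pairs. With blanking alone, I could be accepting severalfold more wrong assignments than necessary, and extra blanking is no cure. My guess is that the untouched calls let the encoder identify a fish without learning what its river's fish share.

I'll make allele flips the primary noise. Each copy in each batch gets a flip probability drawn uniformly from zero to 0.99. Chosen homozygotes go to 1, and chosen heterozygotes go to 0 or 2 with even odds. That is absurd as biology, but these copies only serve for training. Blanking follows at an independently drawn rate, with missing encoded as a fourth state. The catch goes through uncorrupted.

Support for this comes from sharply distinct populations, and neighboring rivers may be much more alike. I'll therefore cross maxima of 0, 0.5 and 0.99 for both corruptions, repeat over seeds, and score withheld reference fish by three-neighbor vote. Only then will I tally the catch.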